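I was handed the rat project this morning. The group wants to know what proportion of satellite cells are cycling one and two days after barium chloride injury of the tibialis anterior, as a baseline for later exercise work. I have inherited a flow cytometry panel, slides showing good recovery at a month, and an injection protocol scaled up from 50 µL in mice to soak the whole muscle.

My first job is to reconsider that volume. In mice, 50 µL of 1.2% barium chloride destroys most satellite cells within a day and postpones division. Even 10 µL removes about half. The difference fades, so those reassuring slides cannot justify my dose.

I cannot assume mouse volumes transfer to rats. I'll pilot the inherited volume against one-fifth of it, counting cells per muscle and Ki67-positive cells at 18 and 48 hours alongside uninjured controls. I'll confirm losses with Pax7 sections and favour the smaller injection if it reliably injures the tissue I sample.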